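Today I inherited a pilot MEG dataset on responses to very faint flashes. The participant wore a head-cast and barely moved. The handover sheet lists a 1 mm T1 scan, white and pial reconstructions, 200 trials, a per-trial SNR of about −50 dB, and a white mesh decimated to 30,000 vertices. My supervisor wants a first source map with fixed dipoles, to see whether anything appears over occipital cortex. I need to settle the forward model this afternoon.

The default is to aim dipoles along the decimated white normals, and its weakness is that cortical columns may lean away from them. That costs fit when the response is strong and the head is still. In that case, polishing the normals would buy me only about 10° against a detection limit near 15°. The worthwhile change would be to join each white vertex to its pial counterpart, which swings the direction by some 25°.

That detection limit assumes good SNR, though, and my sheet says −50 dB per trial. With only 200 trials, averaging recovers about 23 dB, leaving the response still far below the noise. These data cannot tell one orientation from another. The head-cast does not change that, and rebuilding the directions would gain me nothing.

I will therefore keep the default normals, generate the lead fields, and run our standard inversion on the average. I will show the sensor traces and prestimulus baseline beside the map, and tell my supervisor that any peak may be noise. Orientation can wait until we have a much cleaner recording.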